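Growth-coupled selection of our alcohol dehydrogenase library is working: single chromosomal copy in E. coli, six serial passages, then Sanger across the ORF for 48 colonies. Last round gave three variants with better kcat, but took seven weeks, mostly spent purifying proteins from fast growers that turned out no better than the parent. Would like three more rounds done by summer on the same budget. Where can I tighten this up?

Put a fresh host and a lysate assay between selection and purification. Your false positives most likely carry host mutations or make more enzyme through promoter changes or gene amplification, and ORF sequencing misses all of these.

Cut to three or four passages, then amplify just the ORF from the pool, reintegrate it into the unevolved strain and select for one or two more. Sequence 48 colonies as usual, favoring recurring substitutions.

Grow the unique variants in triplicate in nonselective medium in deep-well plates, with parent and no-enzyme controls. Follow NAD(P)H at 340 nm in cleared lysates, with substrate both saturating and near Km, subtracting a no-substrate blank. Normalize promising rates to soluble enzyme by gel or tag blot, since total protein won't separate expression from turnover. Purify only the best four to six alongside the parent, on spin columns if tagged. Four weeks per round is a reasonable target, and fewer preps should pay for the screen.

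First, try the assay on your three winners and several duds to set the cutoff, and retest their growth in the clean host. Duds that lose their advantage were hitchhikers or had extra copies. Duplications can recur even without flanking repeats and can omit an adjacent marker, so if duds keep appearing, check the dehydrogenase gene itself by qPCR against a distant single-copy locus. If duds keep their advantage through higher abundance, rely on the normalized assay to reject them. If the current parent already grows near the maximum rate, weaken its promoter or ribosome binding site so that activity is limiting again.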